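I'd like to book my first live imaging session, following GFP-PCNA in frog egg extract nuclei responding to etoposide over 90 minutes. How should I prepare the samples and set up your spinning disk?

I'd book three hours and start with these settings, checking the available optics with the facility.

1. Supplement interphase extract with energy mix, roughly 200 nM GFP-PCNA and 1,000 sperm/µl.
2. Assemble nuclei for about 30 minutes, confirm that they have formed, then split into 50 µM etoposide and matched DMSO. Earlier addition can trap topo II on decondensing chromatin and stunt the nuclei. This may vary with extract and dose, so compare nuclear size with the control.
3. Seal samples in chambers with 120 µm spacers and #1.5 coverslips, and hold at 21 °C.
4. Use a 60x objective, low 488 nm power, 100 to 200 ms exposures and focus lock.
5. Collect stacks at 1 µm steps every two minutes, allowing room for nuclear growth.

If diffuse signal hides the foci, use less GFP-PCNA. Save one field for the final timepoint to check for photodamage, and image less often if it looks healthier.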